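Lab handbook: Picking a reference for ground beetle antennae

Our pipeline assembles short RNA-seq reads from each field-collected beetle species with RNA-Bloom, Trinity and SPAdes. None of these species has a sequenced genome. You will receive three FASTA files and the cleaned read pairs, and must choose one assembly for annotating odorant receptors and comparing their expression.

1. Run RSEM-EVAL and TransRate with matching reads and length cutoffs. Either alone largely dictates the winner: RSEM-EVAL rewards completeness while excusing duplication and misassembly, and TransRate excuses fragmentation.
2. Compare rankings for each species, because labs see both agreement and reversals.
3. Count complete BUSCOs and proteins nearly spanned by one contig, and drop clear laggards, because partial genes annotate badly.
4. Among similarly complete assemblies, prefer fewer duplicated BUSCOs and uncovered bases, because RSEM-EVAL's size penalty does not reliably stop bloat. Record both scores and your trade-off.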